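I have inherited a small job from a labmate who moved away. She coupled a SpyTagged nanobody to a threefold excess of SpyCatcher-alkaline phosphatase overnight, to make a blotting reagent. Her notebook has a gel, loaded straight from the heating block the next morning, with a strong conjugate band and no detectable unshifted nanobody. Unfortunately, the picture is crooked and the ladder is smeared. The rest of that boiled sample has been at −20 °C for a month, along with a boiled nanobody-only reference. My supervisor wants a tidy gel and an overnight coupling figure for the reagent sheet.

My first question is whether a month-old tube can still represent that morning. Boiled SpyCatcher samples can apparently gain conjugate in storage, possibly because some of the protein refolds. The evidence is slight, but I would take it seriously if the reaction had been partial, with free tag sitting beside spare SpyCatcher.

There is spare SpyCatcher here. However, her gel was run directly after heating and already showed no unshifted nanobody. Coupling was essentially complete before the tube went into the freezer, so storage had practically nothing to add. A crooked picture does not change that. I can use the frozen material as planned, without a new reaction or a storage test.

My steps will be these.

1. I will thaw the sample and reference, warm them until any precipitated SDS dissolves, mix them, and spin them briefly.
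2. I will use her recorded concentrations to load the same total amount of nanobody in both lanes, beside a fresh ladder.
3. I will add a few dilutions of the reference, so that I know both the linear range and the faintest nanobody band I can see.
4. I will run the gel, stain it with Coomassie, and take an unsaturated image.
5. I will subtract the background and measure U, the signal at the unshifted nanobody position, and U0, the signal in the equally loaded reference. The coupled fraction is 1 − U/U0.
6. If there is again no unshifted band, I will quote the result against the detection limit. For example, if a one-in-twenty dilution of the reference is visible, I can write that more than about 95% coupled.

I expect a band of leftover SpyCatcher-phosphatase, because she added it in excess. It does not count against the yield, which is defined on the nanobody. The sheet will give the overnight figure, the new image and her notebook page.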